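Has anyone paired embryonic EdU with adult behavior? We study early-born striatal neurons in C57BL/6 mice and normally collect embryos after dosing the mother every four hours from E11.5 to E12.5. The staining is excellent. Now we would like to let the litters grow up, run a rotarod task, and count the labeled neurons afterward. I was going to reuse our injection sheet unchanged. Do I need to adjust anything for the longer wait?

Yes, revise the injection sheet. Harvesting embryos never tested whether those litters could get through birth and nursing, and that now decides your schedule. In sturdy ICR mothers, 15 mg/kg every four hours across your window means losing virtually the whole litter, even though most pups tolerate it one day earlier.

I would try four intraperitoneal doses of 15 mg/kg separated by six hours. That is compatible with rearing in ICR mice, though how reliably is unknown, and it has not been established for your strain. If hybrid offspring suit your task, cross your males to ICR females. Either way, run a few pregnancies first and count dead and neglected newborns. Should those be common, inject less often and fewer times. Simply diluting the EdU leaves the handling stress in place and is an unproven fix.

Then find out how much labeling you kept. Compare newborn striatum with a once-injected control, and in adults take EdU/NeuN double-labeled cells as a fraction of all NeuN cells at several levels. The roughly fivefold gain expected in cortical subplate may not hold in striatum.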